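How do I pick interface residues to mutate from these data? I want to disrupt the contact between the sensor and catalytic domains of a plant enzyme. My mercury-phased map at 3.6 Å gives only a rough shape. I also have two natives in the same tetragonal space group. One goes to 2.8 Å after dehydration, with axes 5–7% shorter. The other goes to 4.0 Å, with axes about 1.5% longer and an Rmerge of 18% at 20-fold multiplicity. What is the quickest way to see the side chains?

You need to phase the 2.8 Å data, but get there through the 4.0 Å crystal. Averaging directly with the dehydrated one assumes that both domains kept their arrangement. That much shrinkage can rearrange them, and a single operator would then smear the very interface you want.

Your weaker set looks usable: Rpim ≈ 18%/√19, or about 4%. Check its outer-shell I/σ too.

Density-modify the mercury map and build a mask around tentative helices. With consistent indexing, run cross-crystal averaging in DMMULTI against the 4.0 Å amplitudes and sigmas, refining from a near-identity operator. Expect to recognise folds, but don't choose mutations yet.

Next, cut out the averaged density for each domain and search the 2.8 Å data with each by molecular replacement. A top hit with a Z-score near 6 can be right if it adjoins the confidently placed domain. Combine the solutions, build if both domains are interpretable, and confirm with Rfree.

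Domain motion is only a possibility here, so compare both crystal forms and favour contacts compatible with each.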